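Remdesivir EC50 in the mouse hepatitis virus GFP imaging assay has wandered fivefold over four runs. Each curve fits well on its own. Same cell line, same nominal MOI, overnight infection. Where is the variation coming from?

My best bet is that the effective infection differs between runs despite the same nominal MOI. MHV goes through several cycles overnight, so small changes in inoculum or timing grow large, and once untreated wells saturate, the apparent EC50 rises while the curve still fits nicely.

In order of likelihood, I'd check these:

- The inoculum or timing may have varied. Use single-thaw aliquots from one titred stock, fix at the same hour, and aim for about 30 to 50% infection in vehicle wells.
- Cell density or condition may have changed, affecting both viral spread and remdesivir activation. Standardise seeding, time since plating and passage range.
- Syncytia may be distorting the analysis as they fuse, detach or die. Dying ones can lose GFP while still attached, so vehicle wells in faster runs may be undercounted, raising the EC50. Fix at or just before the GFP peak, roughly 20 to 24 hours in L929 cells, but check your own timing. Detect syncytia as clusters of DAPI-stained nuclei, with cutoffs that find almost none in uninfected wells, and report them alongside GFP area and cell number.
- Drug handling may differ. Use single-use DMSO aliquots, dilute freshly, and keep pretreatment time and serum lot constant, since the prodrug hydrolyses in serum.

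The quickest check uses your existing data. Plot each EC50 against raw vehicle-well infection, including any GFP-negative syncytia, and uninfected nuclear counts, then reanalyse all four runs with the same normalisation and fitting constraints. If nothing stands out, run one plate with threefold lower, usual and threefold higher inocula, comparing old and fresh drug.

If it still wanders, switch to a single-cycle readout at about 7 to 8 hours with a higher MOI. Around twofold variation is normal, so report a geometric mean and compare other compounds with remdesivir within each run.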